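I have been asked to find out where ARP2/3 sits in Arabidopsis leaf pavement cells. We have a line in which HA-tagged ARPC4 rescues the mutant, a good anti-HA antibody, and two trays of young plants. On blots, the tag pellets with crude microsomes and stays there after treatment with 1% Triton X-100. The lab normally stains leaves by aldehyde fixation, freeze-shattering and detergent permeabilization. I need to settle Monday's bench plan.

That pellet is false comfort. ARP2/3 can withstand Triton in microsomes yet wash out of aldehyde-fixed cells, so I must anchor it first with the amine-to-thiol crosslinker MBS (3-maleimidobenzoic acid N-hydroxysuccinimide ester).

I will dilute MBS from dry DMSO at the last moment into PEM (100 mM PIPES, 10 mM EGTA, 4 mM MgCl₂, pH 6.9) containing 0.05% Triton. Tris, glycine and thiols would consume it. At room temperature, leaves get 20 minutes in 400 µM MBS without aldehydes, then an hour in 200 µM MBS with 2% fresh formaldehyde and 0.5% glutaraldehyde.

After two ten-minute washes in PEM with 0.05% Triton, I will blot, freeze in liquid nitrogen, shatter, and permeabilize for an hour in PBS with 0.1% Triton. Two five-minute washes and overnight primary antibody at 4°C follow, all in PBS with 0.05% Triton and 50 mM glycine.

The evidence for MBS is only qualitative, so I will image leaves fixed without it, and untagged leaves, at matching settings. An actin co-stain will show which cells admitted antibody.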